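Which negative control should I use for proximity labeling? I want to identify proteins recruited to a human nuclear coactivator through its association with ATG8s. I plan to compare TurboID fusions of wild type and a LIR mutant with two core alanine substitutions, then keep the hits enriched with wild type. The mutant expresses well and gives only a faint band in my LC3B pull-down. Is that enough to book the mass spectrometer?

Your control may still bind most ATG8s and recruit their partners normally, so real hits would cancel out. First make an additional mutant removing the core plus its C-terminal flank, roughly −1 to +8 from the aromatic residue, sparing folds and localization signals. Test both beside wild type against all three LC3s and all three GABARAPs, correcting for input and captured bait. Use whichever strongly loses every wild-type interaction while retaining normal levels, turnover and location, preferring the substitutions if both do. Evidence for deletion is thin, so it needs that full panel too.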